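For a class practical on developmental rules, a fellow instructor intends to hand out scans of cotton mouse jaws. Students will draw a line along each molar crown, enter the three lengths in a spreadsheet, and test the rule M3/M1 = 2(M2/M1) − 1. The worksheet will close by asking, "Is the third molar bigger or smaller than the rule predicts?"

Letting length stand for size is the usual shortcut, but here it conceals a reversal. On average, cotton mouse third molars exceed the prediction in length and fall below it in length-times-width area. Students would answer "bigger" from teeth that equally support "smaller," and neither measure has been shown to be superior. Have them record maximum width as well as length, then test lengths and areas separately on the same scans. Change the closing question to "Which way does the third molar depart by length, and which way by area?"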